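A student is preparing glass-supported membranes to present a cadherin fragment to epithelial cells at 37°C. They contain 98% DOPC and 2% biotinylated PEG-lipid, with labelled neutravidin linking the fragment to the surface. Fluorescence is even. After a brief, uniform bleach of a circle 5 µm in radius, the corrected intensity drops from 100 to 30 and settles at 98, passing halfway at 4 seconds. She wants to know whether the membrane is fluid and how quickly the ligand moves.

The calculation follows from what bleaching does. Light destroys fluorophores inside the circle while leaving their carriers in place. The signal returns as dark, mobile complexes exchange with bright ones from outside.

The intensity removed is prebleach minus postbleach. Immobile complexes stay dark, so with a large surrounding reservoir, only the mobile share of that loss is restored. This gives

R = (final − postbleach)/(prebleach − postbleach).

Here R = (98 − 30)/(100 − 30), or about 0.97.

The speed follows from random motion in a plane, where mean squared displacement equals 4D multiplied by elapsed time. Refilling a circle of radius w must therefore take a time proportional to w²/D. Solving the diffusion equation for a uniform disc bleached almost instantly supplies the constant for the half-time t:

D = 0.224w²/t.

Her values give D = 0.224 × 25/4 = 1.4 µm²/s.

Exchange requires only a connected path, so moving from these numbers to a phase assignment depends on whether solid islands are plausible. They are a concern when a bilayer sits within several degrees of its melting range. There, neutravidin binding can apparently induce submicroscopic gel domains while recovery stays complete, and detecting them takes atomic force microscopy before and after coupling, along with a fluid reference for diffusion.

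Her membrane, however, is DOPC, which melts at roughly −17°C. At 37°C it is more than fifty degrees above its transition, and a shift of several degrees would leave it far from gelling. The ordinary reading holds, with no need for extra imaging or a composition series.

She should repeat the bleach at several positions on independently made bilayers, calculate R and D for each, and give their means and spread. The present curve supports reporting a fluid membrane whose ligand complexes are about 97% mobile and diffuse at about 1.4 µm²/s.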